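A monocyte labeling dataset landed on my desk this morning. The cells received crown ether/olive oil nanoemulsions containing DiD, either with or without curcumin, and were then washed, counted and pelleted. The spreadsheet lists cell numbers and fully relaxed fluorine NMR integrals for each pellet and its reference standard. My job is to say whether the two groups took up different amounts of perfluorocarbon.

Would the curcumin distort this comparison? It can dim DiD when they occupy the same droplets, which matters whenever uptake is inferred from fluorescence. My numbers are NMR integrals, however, and those count fluorine nuclei regardless of how brightly the dye emits.

I will therefore do the standard calculation. For each pellet, I divide the crown ether integral by the reference integral, multiply by the number of fluorine atoms in the reference, and divide by the cell count. Then I compare the groups across biological replicates. No brightness correction is needed.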